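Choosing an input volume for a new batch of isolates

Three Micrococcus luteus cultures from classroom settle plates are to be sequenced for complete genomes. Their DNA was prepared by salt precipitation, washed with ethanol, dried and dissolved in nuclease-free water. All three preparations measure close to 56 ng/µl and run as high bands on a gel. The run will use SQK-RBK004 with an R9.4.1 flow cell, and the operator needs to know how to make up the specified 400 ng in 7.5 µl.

Use the full input. Dividing 400 by 56 gives about 7.1 µl of DNA, to which you add 0.4 µl of nuclease-free water.

A volume this large would be a concern for DNA in Qiagen EZ1 elution buffer. That buffer is reported, on limited evidence, to inhibit rapid library preparation above 2 µl, which makes missing the mass target the safer choice. These pellets were dissolved in water, however, so no such buffer reaches the transposase. Proceed with barcoding as written, without further cleanup.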